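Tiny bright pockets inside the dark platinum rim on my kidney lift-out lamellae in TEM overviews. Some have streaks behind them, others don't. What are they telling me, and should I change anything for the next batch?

They're most likely small voids in the GIS platinum, formed when it grows over roughness or frost, or goes on too quickly. A void changes the local milling rate and seeds a curtain. Those without streaks were probably too small, exposed too late, or backed by enough platinum to do no harm.

If the streaks are faint and miss your targets, I wouldn't change anything. If they're costing you tomograms, let the position of the pockets guide you:

- Pockets along the tissue boundary suggest a rough or frosty face. Trimming through a bare section top can groove that face even at low current, so give the top about 20 seconds of GIS first, trim the leading edge at 1 nA, then coat the clean face promptly. This doesn't help in every lab, so compare the rim with one prepared your usual way.
- Pockets throughout the rim suggest porous deposition. Split the same GIS time into about three bursts, curing briefly with the ion beam between them, and purge the GIS beforehand with the sample clear.
- A row between two layers suggests contamination between coats, so shorten that delay.
- Pockets that appear or grow during TEM exposure are beam-induced bubbles. Compare successive images of a fresh area and lower the overview dose if they change.

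Next time, stop polishing while a continuous band of platinum remains. Your current lamellae should be fine to collect on between the streaks, with the focus and tracking areas kept off the rim.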